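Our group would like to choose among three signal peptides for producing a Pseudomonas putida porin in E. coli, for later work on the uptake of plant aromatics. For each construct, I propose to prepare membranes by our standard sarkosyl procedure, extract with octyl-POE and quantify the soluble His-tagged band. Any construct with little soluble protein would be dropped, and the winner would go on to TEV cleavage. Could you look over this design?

A quick reading of those blots could write off all three constructs as misfolded when one of them makes good protein. Every sample would have passed through sarkosyl, so you could not separate an expression problem from a preparation problem.

This trap is real for the Campylobacter porin MOMP in E. coli. It resists octyl-POE, LDAO and SB3-14 after sarkosyl, although folded trimers can be purified from membranes that never receive the treatment. Its relevance to P. putida porins is unproven, which makes the following a starting plan with a built-in test.

Prepare total membranes from equal masses of cells. Halve each sample, give one half your sarkosyl treatment and the other plain buffer, and pellet both. Extract all six pellets overnight at 4 °C in buffered 5% Elugent, which suits your later TEV step. After an hour at 100,000 × g, blot the same proportion of every wash, extract and residue.

Rank the signal peptides on the buffer-treated halves. Purify the winner directly from total membranes unless its sarkosyl half also shows good recovery.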